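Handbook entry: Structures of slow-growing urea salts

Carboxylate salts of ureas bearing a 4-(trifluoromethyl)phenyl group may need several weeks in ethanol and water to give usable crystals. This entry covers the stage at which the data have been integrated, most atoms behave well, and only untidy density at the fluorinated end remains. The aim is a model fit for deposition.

1. Postpone disorder modelling. Aryl CF₃ can become COOH during such growth, and restrained, split fluorines can conceal that. Evidence is limited, so test each batch.
2. Omit the fluorines and examine the difference map, because shape distinguishes the groups. Two peaks about 123° apart around a planar carbon indicate carboxyl. Three about 106° apart, or a ring, indicate CF₃.
3. Analyse the mother liquor by high-resolution negative electrospray mass spectrometry, because conversion lowers the mass by 23.998 Da.
4. Refine whichever group the checks support, since a carboxyl group makes this a different compound.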